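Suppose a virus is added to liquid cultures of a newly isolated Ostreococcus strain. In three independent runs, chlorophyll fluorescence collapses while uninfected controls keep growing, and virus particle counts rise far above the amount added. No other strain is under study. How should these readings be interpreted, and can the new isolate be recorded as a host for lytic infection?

Start from what produces each reading. Fluorescence follows the algae, so repeated collapse beside healthy controls shows that the inoculum kills them. Particles counted at the end were either added or newly made, so a large excess over the input shows virus production. Together, these establish lytic infection.

A liquid assay can mislead when it is negative, because weakly susceptible strains can clear in soft agarose without lysing in liquid. No negative enters this argument, so a plate result could not overturn it. Record the isolate as a host, stating the format and dose.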